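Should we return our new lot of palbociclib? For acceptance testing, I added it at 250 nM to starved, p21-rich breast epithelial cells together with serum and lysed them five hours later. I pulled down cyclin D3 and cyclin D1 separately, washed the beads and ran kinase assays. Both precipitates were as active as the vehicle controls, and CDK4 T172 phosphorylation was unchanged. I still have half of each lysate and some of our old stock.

Keep the lot for now, because fully potent palbociclib can give exactly that result.

First blot your remaining lysate for phospho-T826 pRb and total pRb. A lower ratio shows inhibition inside the cells. To judge potency, titrate the old and new stocks side by side on that ratio at the same G1 harvest time.

Your bead assay runs after the reversible inhibitor should have washed away. Nor must T172 phosphorylation fall in cyclin precipitates, since the drug seems to leave phosphorylated, active CDK4 in complexes lacking p21. This can happen even when most complexes carried p21 beforehand.

For supporting evidence, precipitate p21 beside the two cyclins from the same lysate. Compare phosphorylated over total CDK4, activity per CDK4, and CDK4 recovery. The decline should appear in the p21 sample, although CDK2 or CDK7 inhibitors would produce it too.

This behavior is documented only qualitatively in one colon line. Test it in yours by removing p21 and checking whether a subsequent cyclin D1 pull-down is still active.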